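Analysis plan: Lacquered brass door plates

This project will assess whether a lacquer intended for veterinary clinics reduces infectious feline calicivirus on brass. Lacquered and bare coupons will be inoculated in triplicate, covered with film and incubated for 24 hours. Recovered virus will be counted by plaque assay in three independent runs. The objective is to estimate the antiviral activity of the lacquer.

Each count reflects what remains after natural decay, surface action and incomplete recovery. Copper alloys can inactivate viruses by several logs, so an effective lacquer could equal or trail bare brass. The size of that effect must be measured for this virus and alloy.

Every run will therefore include three empty sterile plastic dishes, matched for inoculum, film, incubation and recovery, plus bare coupons recovered immediately. From mean log₁₀ titres per cm², we will report four contrasts:

- Background decay is baseline minus plastic.
- Brass activity is plastic minus bare.
- Standard reduction is bare minus lacquered.
- Article activity is plastic minus lacquered, which is nonstandard and may include effects of exposed metal.

If brass remains near plastic and well above detection, the standard reduction will suffice. If both collapse, we will shorten contact. If only brass does, we will dry 75 µL on 2.5 cm squares and plastic in a safety cabinet, uncovered for about three hours, and titrate. That reduction will be attributed to the lacquer only if brass then matches plastic.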